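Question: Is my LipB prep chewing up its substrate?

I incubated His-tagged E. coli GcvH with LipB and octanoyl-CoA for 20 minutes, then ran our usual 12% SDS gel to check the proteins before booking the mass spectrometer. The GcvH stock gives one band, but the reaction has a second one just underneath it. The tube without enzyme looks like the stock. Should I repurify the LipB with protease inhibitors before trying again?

Best answer: Calling that band degradation would probably mean discarding a successful reaction. Octanoyl-GcvH migrates ahead of apo-GcvH on 12% SDS-PAGE, even though it is 126 Da heavier. This small acidic protein binds SDS poorly, so you cannot predict its position from mass. Keep stopping your samples in SDS loading buffer, run them next to your stock and enzyme-free control, and read the lower band as product. Use your instrument booking to confirm the added 126 Da before you consider repurifying anything.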